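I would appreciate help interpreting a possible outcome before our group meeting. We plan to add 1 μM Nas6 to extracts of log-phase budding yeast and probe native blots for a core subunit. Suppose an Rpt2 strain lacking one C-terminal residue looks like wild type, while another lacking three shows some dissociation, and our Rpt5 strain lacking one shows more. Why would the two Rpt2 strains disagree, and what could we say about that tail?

Base your conclusion on the strain missing all three residues, since only that one tests the whole HbYX motif. This pattern is known in budding yeast. Losing the last residue is enough to sensitize Rpt3 or Rpt5 proteasomes, but it can leave Rpt2 proteasomes apparently normal. Full deletion reveals a weaker Rpt2 response, and that sensitivity to Nas6 reflects a weakened interface between the regulatory and core particles.

Why the smaller deletion escapes notice is unsettled. Its remaining tyrosine may still engage the pocket, or there may be a defect too slight for the assay to detect. Your blot would not distinguish these, so present neither as the explanation.

To see whether the smaller deletion is usable, run both Rpt2 strains with wild type and your Rpt5 mutant at 0, 1 and 10 μM Nas6. If both Rpt2 strains respond beyond wild type, either is suitable at the effective dose. If only the full deletion does, continue with it. In both cases, report that the Rpt2 tail contributes to stability.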